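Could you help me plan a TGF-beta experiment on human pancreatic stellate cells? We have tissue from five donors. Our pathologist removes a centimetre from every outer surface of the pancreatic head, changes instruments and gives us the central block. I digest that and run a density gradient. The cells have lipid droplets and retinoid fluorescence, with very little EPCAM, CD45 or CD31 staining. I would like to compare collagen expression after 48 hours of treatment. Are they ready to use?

Yes, they are. The checks you ran can mislead when the digest includes the surface of the organ, as it does with a whole mouse pancreas. Mesothelial cells from that surface can travel with stellate cells through the gradient and escape the routine stains. Your pathologist supplies only the central block, however, so the mesothelial layer never enters your digest. You have no reason to add a purification step for it.

Go ahead with a paired experiment. Split each donor's cells between vehicle and TGF-beta, matching seeding density, serum concentration and days in culture. Use them early, because growth on plastic activates stellate cells and can narrow the response. At 48 hours, extract RNA and measure COL1A1 and ACTA2 alongside two reference genes that remain stable under treatment.

Average the replicate wells, subtract the mean reference Ct from each target Ct, and compare treated with control values within each donor. Your sample size is five. Report each donor's fold change, together with the overall estimate and its confidence interval.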